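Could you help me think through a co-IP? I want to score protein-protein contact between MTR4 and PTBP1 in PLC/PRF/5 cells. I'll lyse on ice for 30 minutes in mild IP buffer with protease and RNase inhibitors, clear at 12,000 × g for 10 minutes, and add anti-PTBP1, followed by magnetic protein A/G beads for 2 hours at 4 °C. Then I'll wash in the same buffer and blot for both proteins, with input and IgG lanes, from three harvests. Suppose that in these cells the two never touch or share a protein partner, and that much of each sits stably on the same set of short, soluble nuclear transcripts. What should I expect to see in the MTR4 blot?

The outcome depends on what stays attached to PTBP1 through each step. Mild buffer releases soluble nuclear material while preserving protein-RNA binding as well as protein-protein contacts. Ice slows both dissociation and RNA decay. Protease inhibitors keep the RNA-binding domains intact, and the RNase inhibitor protects the transcripts on which both proteins sit. The 12,000 × g spin removes debris and much of the chromatin, but short, soluble ribonucleoproteins remain in the supernatant.

The antibody therefore captures PTBP1 together with its RNA and anything else bound to that RNA. Washing in the same buffer does nothing to cut this link. For the tether to be negligible, few transcripts would have to carry both proteins, or the complexes would have to fall apart within a few cold hours. With much of each protein stably bound to the same transcripts, neither is likely.

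The beads and immunoglobulin could also adsorb some MTR4 directly, but this should be minor and would show in the IgG lane. That lane cannot reveal RNA bridging, because control IgG does not capture the PTBP1-bound RNA. Antibody heavy chain may obscure PTBP1 near 57 kDa, but runs well below MTR4.

The expected result is a clear MTR4 band at about 118 kDa in the input and anti-PTBP1 lanes, with little or none in the IgG lane, in all three harvests. It would look like an interaction even though the proteins never touch. To score contact, split the lysate and treat one half with RNase A/T1, omitting the RNase inhibitor from that half, and confirm that the RNA is digested. Under the stated assumptions, MTR4 should fall to background while PTBP1 recovery is maintained. A band that survived thorough digestion would support a protein-mediated association, although not necessarily a direct one.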